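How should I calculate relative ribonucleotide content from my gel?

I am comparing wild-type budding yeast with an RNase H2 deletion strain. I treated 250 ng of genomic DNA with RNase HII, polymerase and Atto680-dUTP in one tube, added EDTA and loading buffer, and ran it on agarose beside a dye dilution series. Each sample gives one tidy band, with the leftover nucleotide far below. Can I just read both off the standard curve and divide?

First repeat the labeling and put each stopped reaction through a P30 gel-filtration spin column. Some Atto680-dUTP batches contain fluorescent impurities that run alongside genomic DNA, so even a tidy band can overstate incorporation and understate the ratio between strains. Your standard curve counts that fluorescence as label. The column holds back small molecules and lets DNA through.

Test your batch with no-DNA and no-polymerase reactions, both containing full dye, loaded with and without purification. A genomic-position band without DNA exposes the impurities, while the no-polymerase lane also catches material sticking to DNA. Purify again if either remains appreciable after the column. You can drop the column only if the unpurified controls are negligible beside your faintest sample.

Measure DNA after cleanup, then calculate:

Dye per µg = (sample intensity − no-polymerase intensity) / (in-gel calibration slope × µg DNA in the band).

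For each strain, subtract a matched reaction lacking RNase HII to exclude existing nicks, then divide mutant by wild type. Keep the result relative, since one nick can receive several labels.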